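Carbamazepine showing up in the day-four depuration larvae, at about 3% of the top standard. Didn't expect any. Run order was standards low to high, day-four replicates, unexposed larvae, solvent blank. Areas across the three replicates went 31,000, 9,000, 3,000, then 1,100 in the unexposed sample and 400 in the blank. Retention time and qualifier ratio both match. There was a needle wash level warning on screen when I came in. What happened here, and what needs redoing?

This is almost certainly carryover from the top standard, probably because the needle wash ran low. The signal falls roughly threefold with each injection regardless of sample identity, continuing into the solvent blank. Retention time and qualifier ratio match because the carryover is real carbamazepine. A small true residue could be hidden underneath, so these day-four values are unusable.

Refill and prime the wash with a strong solvent mix suitable for your system, then inject blanks until clean. Run the top standard followed by three blanks. The first should be below 20% of your lowest quantifiable standard's area. If it isn't, lengthen the wash, then inspect the needle seat and rotor seal. A peak in a gradient run without injector switching points to the column or mobile phase.

You probably only need to reinject the extracts, preferably from untouched aliquots. Run a blank, unexposed larvae, the day-four replicates in reverse order with blanks between, then fresh standards from low to high and final blanks. Repeat any other low samples that followed high ones while the wash was low.

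If the peaks disappear, report them as below the detection limit. Consistent peaks with clean controls indicate real residue. Re-extract from spare larvae only if the unexposed extract stays positive or the replicates still disagree despite clean blanks.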